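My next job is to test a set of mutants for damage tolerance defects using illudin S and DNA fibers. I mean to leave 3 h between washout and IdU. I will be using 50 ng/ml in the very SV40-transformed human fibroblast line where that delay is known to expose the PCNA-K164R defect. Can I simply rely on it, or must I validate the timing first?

Yes, I can rely on it. In this line and at this dose, K164R cells have significantly shortened IdU tracks after the wait and wild-type cells do not. The same schedule picks up depletion of Polκ or RFWD3. Labeling immediately is the risky choice, since K164R tracks are only a little shorter at that stage.

My protocol is therefore 25 µM CldU for 30 min, illudin S for 1 h, drug-free medium for 3 h, and 250 µM IdU for 30 min. Wild-type and vehicle samples belong in the run as ordinary controls. With 4 h between labels, I will compare the lengths of the two colors without insisting that they join.

Nobody has shown that 3 h is the best possible interval, but I only need one that works. I will report the outcome as track shortening, since collapsed forks might contribute to it. A new line, dose or related drug would call for comparing 0 and 3 h waits. I am changing none of those, so I will start on the mutants without a timing pilot.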